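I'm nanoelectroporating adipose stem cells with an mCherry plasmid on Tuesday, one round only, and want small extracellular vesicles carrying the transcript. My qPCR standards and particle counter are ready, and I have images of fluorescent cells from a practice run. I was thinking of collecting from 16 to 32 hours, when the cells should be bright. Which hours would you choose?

Start with 0–16 hours. Vesicle mRNA can peak as early as cellular mRNA, around 8 hours, ahead of peak release around 12. It can then plunge while the cells stay bright, so your schedule risks collecting mostly empty particles.

Evidence for these times is narrow, so check by harvesting and replacing medium every 4 hours through hour 32. Purify each harvest by size exclusion, count particles (N), and quantify copies (M) after DNase, including no-reverse-transcriptase controls. Stop where extending collection barely raises total copies, ΣM, but lowers pooled loading, ΣM/ΣN.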